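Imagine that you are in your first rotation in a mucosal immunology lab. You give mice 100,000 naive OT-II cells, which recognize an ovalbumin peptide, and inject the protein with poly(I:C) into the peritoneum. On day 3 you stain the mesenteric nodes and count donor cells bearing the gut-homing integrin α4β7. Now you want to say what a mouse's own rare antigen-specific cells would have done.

Would fewer starting cells give a higher percentage or a lower one? Most of you will say higher, because each cell gets better access to dendritic cells. The answer is lower. Transfers in the range of fifty to two hundred thousand overstate early gut homing compared with five thousand. Wait until day 5, and the fractions look alike.

So here is what you do. Give five thousand, fifty thousand and two hundred thousand cells, hold the immunization constant, and examine nodes on both days. Early blood is too sparse after the small transfer. Take high-dose percentage minus low-dose percentage, put a confidence interval around it, and watch whether the gap closes. If you skip day 3, you will never see it.

Don't extend this to everything you measure. CXCR5 frequency shows no detectable shift, and neither does egress, judged by the blood-to-node ratio. Work with as few cells as you can reliably analyze, and keep a low-dose node group whenever you need more. We don't know the mechanism or how widely this holds, so retest in any other system.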